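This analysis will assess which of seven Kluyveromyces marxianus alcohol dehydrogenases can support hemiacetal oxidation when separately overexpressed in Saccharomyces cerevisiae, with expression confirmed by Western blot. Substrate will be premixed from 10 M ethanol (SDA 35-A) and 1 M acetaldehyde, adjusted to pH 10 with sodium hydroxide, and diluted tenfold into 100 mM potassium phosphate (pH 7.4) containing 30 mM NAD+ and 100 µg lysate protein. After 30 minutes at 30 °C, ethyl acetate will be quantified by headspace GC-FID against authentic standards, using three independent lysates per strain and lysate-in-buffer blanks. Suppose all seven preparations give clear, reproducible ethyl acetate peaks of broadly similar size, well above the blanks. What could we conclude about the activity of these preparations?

Let's trace where ethyl acetate could come from. Our blanks contain lysate and buffer, so anything arriving with the substrate will look like product.

Could the alkaline premix make ester? Ethanol and acetaldehyde readily form the hemiacetal, but reaching the ester requires oxidation or disproportionation. In water at pH 10, aldol chemistry is more likely, so that contribution should be small.

The ethanol itself is another matter. SDA 35-A is denatured with ethyl acetate, at about 4% by volume. Our 10 M ethanol therefore brings roughly 0.25 M ester, or 25 mM after dilution. Adjusting to pH 10 will hydrolyse some, but hydrolysis consumes the base, and removing it all would take roughly an equivalent of sodium hydroxide. For comparison, even a generous 1 µmol per minute per milligram of lysate would make only 3 µmol, or 3 mM in a 1 mL reaction. The background probably dwarfs the enzymatic product, which neatly explains seven similar peaks.

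We also have the host's own alcohol dehydrogenases in every lysate. They could contribute a shared signal, probably much smaller than the denaturant but important once it is gone. The Western establishes only expression.

So we cannot conclude that any preparation is active, or that their activities are similar. The peaks are most likely mainly denaturant. We should repeat with undenatured ethanol checked by GC, including complete reactions without lysate, with boiled lysate and with empty-vector lysate. Only time-dependent, NAD+-dependent ester formation above those controls would show that an overexpressed enzyme supports hemiacetal oxidation.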